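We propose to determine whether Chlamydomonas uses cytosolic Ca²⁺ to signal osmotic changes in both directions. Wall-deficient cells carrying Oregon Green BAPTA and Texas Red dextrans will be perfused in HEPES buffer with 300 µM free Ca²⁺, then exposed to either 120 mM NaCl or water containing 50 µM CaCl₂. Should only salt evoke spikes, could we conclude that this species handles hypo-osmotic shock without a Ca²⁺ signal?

Reviewers often raise spontaneous spiking, but that is a problem of high external Ca²⁺, around 10 mM, and your buffer is far below it. The weaker step is the inference from a negative result in a structural mutant to the whole species, with a different stimulus as the only positive control. A defect can remove one response while sparing or enhancing another, so success with the second doesn't show that the cells were competent for the first.

Your proposed result is just what wall deficiency would lead me to expect. These cells can spike more readily than walled ones in salt, while staying flat under a hypo-osmotic shock to which walled cells respond. The wall's attachments to the membrane may contribute to sensing, although the evidence is slight and lacks genetic rescue. You would be reporting a peculiarity of the strain as a property of Chlamydomonas, and the salt response would make the error look well controlled.

Please base the hypo-osmotic experiment on a walled wild type, and keep the mutant only as a comparison run beside it. Retain the near-water stimulus and deliver it rapidly, because a twofold dilution is insufficient. The proposal should also define an event as a green/red ratio more than 3% above baseline for at least two consecutive frames, recorded at 3-5 frames per second and checked against unstimulated traces. A 10% criterion would create another false negative. Under these conditions, expect spikes in roughly half to two-thirds of walled cells.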